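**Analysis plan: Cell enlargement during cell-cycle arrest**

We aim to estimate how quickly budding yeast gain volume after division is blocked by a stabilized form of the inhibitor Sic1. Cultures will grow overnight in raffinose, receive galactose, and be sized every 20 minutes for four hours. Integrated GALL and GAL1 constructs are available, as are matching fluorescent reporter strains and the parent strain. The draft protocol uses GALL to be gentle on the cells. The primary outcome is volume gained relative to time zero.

The outcome requires an unperturbed baseline, because early Sic1 expression would enlarge cells before time zero. We will therefore choose the promoter before fitting any growth rates, with full-length GAL1 as the default. GALL is roughly 50 times weaker in galactose but less well repressed in raffinose, probably because it lacks half of the Gal4 site pair required for full inhibition by Gal80.

Selection will use verified single-copy reporters carrying the same fluorescent protein with no degron, since rapid turnover conceals low expression. For each promoter we will calculate:

Leak = (reporter in raffinose − parent in raffinose) / (fully induced GAL1 reporter in galactose − parent in galactose).

Raffinose readings will be taken at steady state. Glucose readings will not substitute, as Mig1 repression masks the difference. We will adopt the tightest promoter that gives prompt, uniform arrest.

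Reporters cannot establish that the Sic1 strain is unaffected. We will compare its size and budding with the parent's at time zero and after four uninduced hours. If they differ appreciably, we will shorten raffinose growth and repeat before estimating enlargement.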